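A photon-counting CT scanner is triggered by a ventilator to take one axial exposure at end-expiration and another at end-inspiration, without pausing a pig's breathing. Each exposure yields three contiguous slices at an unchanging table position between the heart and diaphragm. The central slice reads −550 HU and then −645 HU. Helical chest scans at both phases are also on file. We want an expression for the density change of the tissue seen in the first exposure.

**Step 1: Describe the measurement.** Let z be distance cranial to the central slice, and let E(z) and I(z) be expiratory and inspiratory density. The scanner gives:

Observed change = I(0) − E(0).

**Step 2: Follow the tissue.** As the diaphragm descends, the lung that began at zero travels caudally by d. The quantity we want is therefore:

Tissue change = I(−d) − E(0).

Plain subtraction uses the wrong inspiratory location.

**Step 3: Connect the locations.** Since d is only a few millimetres, treat the inspiratory profile as a straight line with slope g. Then I(−d) ≈ I(0) − g × d, and substitution gives:

Tissue change ≈ observed change − g × d.

**Step 4: Establish the sign.** This matters most. Only the local slope appears, so well-aerated lung far towards the apex is irrelevant. In this part of the pig, density increases towards the hila at approximately 3 HU/mm. Both g and d are positive, meaning that denser tissue enters the plane and the real fall exceeds the recorded one.

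**Step 5: Measure g.** Remove large vessels and airways by one consistent rule, then regress the three inspiratory means on z. Use the triggered exposures, since holding a breath permits extra recruitment that may alter the slope.

**Step 6: Measure d.** Deformably register the expiratory helical scan to the inspiratory scan, inspect the match, and average the slice's caudal displacement. Repeat for each PEEP and for ventral-to-dorsal bands, which move unequally.

**Step 7: Substitute.** Supposing g = 2.5 HU/mm and d = 4 mm, we obtain −95 − 10 = −105 HU.

**Step 8: Test the estimate.** Evidence across laboratories is mixed, and this correction awaits direct validation. In the helical scans, check that tracked-tissue change minus fixed-plane change is close to −g × d. Remeasure the slope for any new level, posture or injury model.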